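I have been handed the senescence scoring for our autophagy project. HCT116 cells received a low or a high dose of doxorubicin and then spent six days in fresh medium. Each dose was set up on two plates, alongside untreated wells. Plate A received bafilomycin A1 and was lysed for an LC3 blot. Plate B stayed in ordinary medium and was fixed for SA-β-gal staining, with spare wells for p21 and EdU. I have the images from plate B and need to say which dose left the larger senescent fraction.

SA-β-gal staining reports the activity of a lysosomal enzyme, so it depends on the state of the lysosomes as well as on senescence. That makes me check where the bafilomycin went. A day of exposure can leave cells almost unstained a week after washout, even though they remain large and rich in p21. If my imaged cells had that history, I would leave the stain out of the definition and score DNA content, size and arrest markers.

But only plate A received the inhibitor, and those cells became lysate. Nothing I am scoring was exposed, so the usual assay is appropriate.

I will code the images to hide the doses, choose one threshold for blue staining, and count a few hundred cells per well in subconfluent fields. For each well, I will divide positive cells by all cells counted, using the untreated wells to show the background. As always, I will check that enlargement, raised p21 and loss of EdU incorporation support the stain. Then I can compare the doses across independent replicates.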